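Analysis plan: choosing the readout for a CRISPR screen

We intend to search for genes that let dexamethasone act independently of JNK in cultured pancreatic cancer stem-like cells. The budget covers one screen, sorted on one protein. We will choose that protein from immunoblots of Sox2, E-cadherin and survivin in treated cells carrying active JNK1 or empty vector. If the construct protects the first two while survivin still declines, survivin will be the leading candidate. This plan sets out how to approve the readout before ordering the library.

Failure of JNK1 rescue will not qualify a readout. In these cells, Sox2 and E-cadherin depend mainly on JNK1, but survivin depends mainly on JNK2. Selecting survivin from the rescue alone risks spending the whole budget on the family we meant to exclude.

1. **Assign outputs to isoforms.** This step carries the most weight. We will transfect separate cultures with JNK1, JNK2 or nontargeting siRNA and immunoblot all three outputs and both kinases. Bands will be normalized to loading and expressed relative to the nontargeting control. We expect survivin to drop mainly after JNK2 depletion. For any output that follows neither isoform, we will try a double knockdown.

2. **Test the shared upstream regulators.** We will use two siRNAs each against the glucocorticoid receptor and MKP-1, alongside the nontargeting control. Vehicle or 1 μM dexamethasone will be added 24 hours after transfection and continued for 6 days. Transfection will be repeated 4 days after the first. Either knockdown weakens the survivin decline in these cells.

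3. **Inhibit the family without steroid.** Separate cultures will receive 20 μM SP600125, 7.5 μM AS602801 or vehicle for 6 days. We will use both compounds because kinase inhibitors can have off-target effects. Each lowers survivin on its own.

4. **Test the route the drug takes.** JNK2 could maintain basal survivin while dexamethasone lowers it through ERK or p38, which MKP-1 also dephosphorylates. The first thing to try is active JNK2 during treatment, comparing the treated-to-vehicle survivin ratio with that in vector cells. A ratio restored toward one will disqualify survivin as a JNK-independent readout.

Sox2 and E-cadherin will be excluded from the screen on the strength of their JNK1 rescue. Survivin will remain listed as a candidate JNK target, and the library order will wait until the isoform knockdowns and the JNK2 rescue have been read.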